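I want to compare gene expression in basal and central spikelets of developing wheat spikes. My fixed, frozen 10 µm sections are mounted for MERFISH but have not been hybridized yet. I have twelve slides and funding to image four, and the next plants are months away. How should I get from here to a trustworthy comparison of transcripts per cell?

Your comparison depends first on choosing those four slides well. Picking the most transparent would use the wrong criterion, since young wheat spikes can remain visible and still decode well. What competes with transcript spots is background fluorescence, and uneven background could mimic a regional difference.

Image both spikelet regions at 10× in the DAPI channel now. Bleach for 3–8 hours in 70% ethanol, allowing longer for bright sections, and repeat the images with identical illumination. Hybridize and embed, then digest for one day at 47 °C in clearing buffer containing proteinase K. Follow with one to four days at 37 °C in buffer lacking enzyme, staggering slides to fit your bookings.

Inspect autofluorescence on each imaging morning, adding a 3-hour bleach where it remains strong. Apply DAPI and PolyT and verify both stains. Choose slides with reduced background and distinct nuclei in both regions, however visible the tissue is.

Keep spares, because capture varies between replicates. Before comparing counts, confirm that blank barcodes are rare and known markers lie where expected, and treat plants as your replicates.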